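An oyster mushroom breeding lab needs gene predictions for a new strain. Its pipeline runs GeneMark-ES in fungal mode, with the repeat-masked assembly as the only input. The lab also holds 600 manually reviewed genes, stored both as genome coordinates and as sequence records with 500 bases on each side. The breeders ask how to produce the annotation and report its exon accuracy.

A gene finder's predictions follow from its parameters, and those follow from whatever sequence it learned on. When that sequence is a set of excised genes, their flanks supply the intergenic examples, so flank length needs tuning for each program. Here GeneMark-ES trains itself on the assembly. The 500-base margins never enter the estimation, and changing them cannot change a prediction. Run the pipeline as planned. Within the reviewed genes' coding spans, count exons with both boundaries correct, and report that count as a fraction of reference exons and of predicted exons.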